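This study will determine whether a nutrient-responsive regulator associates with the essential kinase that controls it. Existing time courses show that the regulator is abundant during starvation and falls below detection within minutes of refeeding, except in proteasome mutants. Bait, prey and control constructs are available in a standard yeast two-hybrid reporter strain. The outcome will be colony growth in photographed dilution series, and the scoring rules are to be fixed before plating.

The primary analysis will use synthetic dextrose agar containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS, added at about 55°C. MG-132 inhibits the proteasome, and SDS permits its uptake. Ordinary medium would trigger the regulator's destruction and favor a false negative. Kinase inhibition is not preferred, because doses compatible with colony formation may not stop turnover.

Test and control pairs will be spotted in tenfold steps from an OD600 of 1 onto −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade, with parallel DMSO/SDS plates. Photographs will be taken after three days at 30°C.

An interaction is defined as growth beyond the same-plate negative control under either selection, with comparable growth on −Leu/−Trp. Drug dependence will be reported as consistent with masking by degradation. Positives will require independent biochemical support, since stabilization is nonspecific. Negatives will be classed as inconclusive unless immunoblotting shows increased regulator after treatment.

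The dose rests on sparse evidence and will be reduced if controls grow poorly on drug but normally on vehicle.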